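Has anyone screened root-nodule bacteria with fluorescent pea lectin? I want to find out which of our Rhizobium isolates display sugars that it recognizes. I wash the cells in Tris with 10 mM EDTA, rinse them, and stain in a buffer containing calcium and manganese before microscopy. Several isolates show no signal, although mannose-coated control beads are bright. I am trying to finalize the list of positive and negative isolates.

Most people would first add more lectin or lengthen the exposure, but neither can reveal a sugar that was poured off with the wash. EDTA releases lipopolysaccharide from Gram-negative outer membranes, so it may have removed some of the material you are screening for. Your beads show only that the lectin is active.

Take two aliquots of every isolate, including those you expect to be negative. Wash one gently without EDTA and process the other as before. Stain both in the same calcium and manganese buffer, use identical camera settings, and assess only whole cells. Confirm positives by competition with methyl alpha-D-mannopyranoside.

Build your list from the aliquots that never met EDTA. An isolate that stains only there is positive. Because you rinse out the chelator and supply the metals the lectin needs, that pattern would point toward a changed surface, although it would not identify the ligand. An isolate blank in both aliquots has no detectable binding. I cannot predict whether any of yours will change, so leave the dark ones undecided until you have both results.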